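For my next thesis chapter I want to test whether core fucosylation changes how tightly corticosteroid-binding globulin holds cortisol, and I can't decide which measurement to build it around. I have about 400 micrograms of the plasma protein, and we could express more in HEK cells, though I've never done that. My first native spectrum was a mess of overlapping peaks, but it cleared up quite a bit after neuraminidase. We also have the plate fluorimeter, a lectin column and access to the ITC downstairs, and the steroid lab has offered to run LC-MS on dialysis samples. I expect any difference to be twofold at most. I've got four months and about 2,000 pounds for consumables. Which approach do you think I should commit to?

I'd commit to equilibrium dialysis with LC-MS, comparing HEK protein made with and without core fucose. Dialysis can resolve a twofold difference using under a microgram per well, and a matched pair isolates fucose better than plasma fractions, which may also differ in branching and sialylation.

1. In month one, establish the assay with plasma protein. Start with 20 nM protein and eight cortisol concentrations from 2 to 300 nM, at 37 °C and pH 7.4. Expect a Kd in the low tens of nanomolar. Check equilibration time and recovery, and confirm that the steroid lab can quantify about 0.5 nM and handle a few hundred samples.
2. Meanwhile, ask someone who runs HEK cultures to help you express His-tagged protein in serum-free medium. Split each transfection and give half about 100 micromolar peracetylated 2-fluorofucose. Cultures of 30 to 50 mL should suffice. Allow roughly 1,200 pounds for expression and 800 for assays, but get quotes.
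3. In month two, purify both and verify fucose loss by glycopeptide MS, checking that occupancy and sialylation match. Pay attention to Asn238, whose glycan matters for binding.
4. In month three, measure three independent pairs side by side, leaving month four for repeats. Fit both Kd and binding capacity so that inactive protein doesn't masquerade as weaker binding. Hold temperature tightly, because affinity is very sensitive to it.

If you have no usable protein by week six, fractionate half the plasma stock on the lectin column and use the same assay, reporting the result as an association. Lentil lectin or PhoSL suits core fucose, whereas AAL also binds antennary fucose.

Native MS of desialylated protein with limiting cortisol can provide supporting evidence, but mass alone cannot locate fucose, and cortisol may dissociate in the instrument. Neuraminidase can also erase a core fucose effect that depends on the glycan's sialylated tips, even though the fucose stays attached. That may not apply to your protein, but use untreated material for dialysis, and repeat one pair after neuraminidase before trusting a null result from those spectra.

Tryptophan quenching is the backup if LC-MS access falls through, although plate sensitivity is marginal at these concentrations. I'd skip ITC, since a few runs would consume your plasma stock.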